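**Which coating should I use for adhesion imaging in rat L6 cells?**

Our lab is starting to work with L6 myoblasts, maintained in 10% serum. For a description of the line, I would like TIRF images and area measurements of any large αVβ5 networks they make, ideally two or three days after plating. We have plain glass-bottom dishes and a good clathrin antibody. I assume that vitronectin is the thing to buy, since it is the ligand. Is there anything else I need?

Get rat-tail collagen I too. Neutralize it on ice, spread it very thinly, and polymerize it into fibrils at 37 °C. Serum-grown C2C12 cells make large networks on this within three days, but take roughly ten on vitronectin. The evidence is qualitative and may not carry over to L6, so count network-bearing cells on both coatings after one, two and three days.

You also need αV and stonin1 antibodies. Measure connected structures carrying both and lacking paxillin. Clathrin marks only scattered patches within networks, so record its area separately.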